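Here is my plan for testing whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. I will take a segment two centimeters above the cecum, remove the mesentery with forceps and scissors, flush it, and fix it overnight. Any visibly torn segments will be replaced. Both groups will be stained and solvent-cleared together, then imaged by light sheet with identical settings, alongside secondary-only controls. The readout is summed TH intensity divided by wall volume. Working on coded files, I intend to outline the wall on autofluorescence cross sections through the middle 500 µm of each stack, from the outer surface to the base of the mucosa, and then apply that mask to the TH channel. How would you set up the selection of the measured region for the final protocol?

Drawing the mask on autofluorescence in coded files protects you from choosing regions because their TH looks interesting. Taking the middle 500 µm avoids the cut ends, and processing both groups together with identical settings limits technical differences. Your secondary-only controls will show how much signal is background. I would keep all of that.

The less secure part is the outer surface, because your dissection creates it. Much of the TH in the ileum is in sympathetic axons, which arrive in bright bundles alongside the mesenteric vessels and supply plexuses within the wall. Where you trim cautiously, stubs of those bundles can remain pressed against the gut and fall inside an autofluorescence outline. Where the forceps pull harder, they can lift the very thin outer muscle of a nine-day-old, taking myenteric fibers with it. Neither need leave a visible tear, and both leave a surface you could trace in good faith.

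Those small pieces of tissue hold a large amount of TH for their volume. Retaining or losing them would change your summed intensity considerably while hardly moving the denominator, even in animals with identical innervation. Secondary-only controls cannot help, because the staining is real. At best, this adds scatter to a comparison of eight litters per group. If separation changes mesenteric fat or tissue fragility, the same handling could create a group difference that blinding would preserve. I cannot tell how large that effect would be, but it should be concentrated along the attachment, which runs through your middle 500 µm too.

Leaving out that strip costs some tissue and limits your conclusion to the remaining wall, which seems a fair price. I would locate the attachment from vessel entry points on autofluorescence, exclude a fixed sector centered on it, say 90 degrees, in every sample, and outline the remainder as planned. Before opening the TH channel, confirm that the outer muscle is continuous throughout the retained arc, replacing segments where it is not. Then measure both intensity and volume within that mask.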